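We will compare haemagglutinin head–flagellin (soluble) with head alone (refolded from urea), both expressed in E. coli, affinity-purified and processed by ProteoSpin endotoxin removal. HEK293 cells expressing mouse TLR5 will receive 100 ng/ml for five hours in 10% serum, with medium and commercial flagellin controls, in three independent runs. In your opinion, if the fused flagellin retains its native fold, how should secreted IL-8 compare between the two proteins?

IL-8 reports NF-κB activation from any pathway these cells possess, so residual endotoxin deserves consideration, especially as soluble and refolded preparations may carry different amounts. However, HEK293 cells lack functional TLR4/MD-2 signalling, and serum does not supply the missing receptor. Endotoxin remaining after cleanup is therefore very unlikely to produce appreciable IL-8.

Contaminating E. coli flagellin could activate TLR5, but it would have to survive affinity purification at an active concentration. At only 100 ng/ml total protein, trace contamination is unlikely to rival a fusion carrying flagellin on every molecule. If the fused flagellin were inactive, I would expect both proteins to sit near the medium control.

Your dose is roughly 1 to 2 nM of fusion, normally ample for TLR5 activation, and five hours is enough for measurable secretion. The head is not a TLR5 ligand, however well it refolds.

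I would expect the natively folded fusion to give strong IL-8 release, probably approaching the commercial flagellin control, while head alone stays at or near the medium background. That would show that the fusion retains TLR5 agonist activity, although a single, possibly saturating dose would not establish equal potency with free flagellin.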